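It seems safe to assume that a mouse which hangs from a cage lid for a full minute has normal strength. Impaired animals can manage it, however, probably by anchoring their feet and tails. A thin rod offers fewer such options and exposes the deficit.

Similarly, a fragment of the protein Alix touches its partner at two sites. A mutation can destroy one contact while the other keeps the pair together in a binding test. Each test accepts either of two ways of holding on.

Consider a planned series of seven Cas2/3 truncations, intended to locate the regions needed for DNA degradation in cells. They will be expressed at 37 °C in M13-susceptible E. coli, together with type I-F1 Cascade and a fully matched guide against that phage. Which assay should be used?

Resistance to infection is another result with more than one possible source, so it can persist when the source under study fails. Cascade binding is the remaining handhold here, and plaque counts would make essential regions look expendable.

Because Cascade alone suppresses M13, even complete protection says nothing about a truncation. The harder task is removing a multicopy plasmid carrying the protospacer and PAM. Transform with target and non-target plasmids, plate with inducer and full selection, and calculate non-target over target colonies per microgram across three independent experiments. Cascade earns a partial score even here, so place each truncation between Cascade-only and wild-type controls, whose separation must clearly exceed replicate scatter.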